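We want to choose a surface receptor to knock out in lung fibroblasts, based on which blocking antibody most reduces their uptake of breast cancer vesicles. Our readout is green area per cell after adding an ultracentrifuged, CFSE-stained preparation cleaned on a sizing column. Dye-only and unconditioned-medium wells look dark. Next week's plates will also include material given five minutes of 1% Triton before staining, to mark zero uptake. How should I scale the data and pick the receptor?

The usual approach sets untreated material to 100 and Triton material to zero, but those two may be almost equally bright. Vesicles can survive brief treatment, and protein aggregates can bind CFSE and elute alongside them. Your scale could collapse, or your best antibody could be blocking aggregate uptake. Your dark wells do not exclude aggregates from the cancer cells.

Before screening, split one preparation equally and compare the treated and untreated eluates by electron microscopy, particle count, and fluorescence. If you find bilayers after Triton, pilot a larger detergent volume and longer incubation. If you find fluorescent particles without membranes, try gradient purification and check again.

Then dose equal volumes, include dilutions to confirm sensitivity, and calculate 100 × (treated − dye-only) / (untreated − dye-only) across independent preparations. A low value supports screening that material, with dye-only wells as the baseline. With a high value, you can only rank effects on cell-associated label, so postpone the knockout. This warning rests on little direct evidence, which makes the pilot your best guide.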